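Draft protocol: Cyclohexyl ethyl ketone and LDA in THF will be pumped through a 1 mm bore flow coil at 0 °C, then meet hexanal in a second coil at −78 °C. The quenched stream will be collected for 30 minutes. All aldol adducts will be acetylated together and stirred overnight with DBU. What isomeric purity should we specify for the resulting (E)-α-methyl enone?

Comments: The draft leaves the composition of an intermediate mixture to one stage and judges the product two reactions later. A step that removes stereocentres can still be sensitive to them, because each diastereomer may divide differently between the possible products.

The first coil is where that could begin. With complex ethyl ketones and LiTMP, enolization above −30 °C gives about 3:1 E/Z after elimination, while stopping at −50 °C gives excellent E selectivity, probably through a different aldol mixture. A simpler ketone with LDA in flow may behave otherwise, so extra Z is only a suspicion here, but a promise of pure E could prove too generous.

Since enolization temperature may decide the geometry despite the DBU step, test it before setting a specification.

1. Run small portions with the first coil at −50 °C and at 0 °C, allowing enough residence time for conversion.
2. Take both through identical acetylation and elimination.
3. Integrate the crude β-vinyl signals, expecting E downfield near δ 6.6, and confirm E by an NOE between the α-methyl and γ-protons.
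4. If the ratios differ, adopt the more selective temperature and base the specification on that run.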